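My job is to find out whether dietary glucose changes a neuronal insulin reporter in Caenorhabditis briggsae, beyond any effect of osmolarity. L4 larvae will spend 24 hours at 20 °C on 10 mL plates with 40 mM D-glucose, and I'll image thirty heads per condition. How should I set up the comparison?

Whatever solute I match against glucose, I'll be subtracting its whole effect on the assumption that it does just one thing. If it also moves the readout by some other route, I subtract too much. Light-driven disinfection has this trouble: bare plastic removes bacteria from water, probably by adhesion, while coated plastic hardly does so in darkness, so subtracting the bare control understates the coating's killing.

My instinct is to pick L-glucose, which is physically matched and isn't metabolized. But it keeps glucose's chemical reactivity, and in C. elegans it lowers a neuronal insulin signal that sorbitol leaves alone. I can only suspect that in C. briggsae, but if it holds, I would write off a real sugar response as osmotic.

So L-glucose can test the need for metabolism, but can't be my only osmotic control. I'll run water, D-glucose, L-glucose and sorbitol together, spreading 400 µL of water or 1 M stock per plate and drying for a day before seeding. I'll compare each glucose directly with sorbitol, and favor osmolarity only if all three solutes act alike.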